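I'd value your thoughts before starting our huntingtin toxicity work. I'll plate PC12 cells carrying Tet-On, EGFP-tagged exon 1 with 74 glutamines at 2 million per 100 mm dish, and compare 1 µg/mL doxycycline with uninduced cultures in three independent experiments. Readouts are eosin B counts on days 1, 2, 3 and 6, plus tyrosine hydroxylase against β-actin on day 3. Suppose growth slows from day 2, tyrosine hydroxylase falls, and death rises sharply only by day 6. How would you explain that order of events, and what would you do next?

I'd start with what each readout measures. Eosin B enters cells only once their membranes fail, so it reports a late event, and a cell can be sick for days while still excluding it. Fewer cells on days 2 and 3, without many stained ones, would therefore point to slower division, provided you count the floating cells too.

The timing makes sense for this protein. Expression builds over the first day or so, and expanded exon 1 then accumulates, misfolds and aggregates. It can disturb transcription and protein quality control well before it kills. Tyrosine hydroxylase falling against actin on day 3 fits that, since the ratio already allows for having fewer cells, and most are still alive.

I did wonder about doxycycline itself, because only the induced dishes get it and it can inhibit mitochondrial translation. At 1 µg/mL it might contribute a little slowing, but that is a routine induction dose, and it is an unlikely cause of a sharp wave of death. The induced protein is much the better explanation.

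The order alone won't tell you whether the early changes cause the death, or how much depends on repeat length. So next I'd run a matched short-repeat line, such as Q23, with and without doxycycline. I'd add days 4 and 5, score EGFP inclusions, and measure EdU incorporation, cleaved caspase-3 and tyrosine hydroxylase mRNA. Those would locate the onset of death and test for reduced division and lower transcript levels.

My reading would be progressive huntingtin toxicity, with impaired growth and loss of catecholaminergic phenotype preceding death by several days. The most revealing follow-up is to wash out doxycycline on day 2 or 3 and see whether the cells recover as the protein clears.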